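Can a sample pass inspection and still have been spoiled by routine handling?

The shape of the protein EF-Tu can be read from energy transfer between two attached dyes. After freezing and thawing, it still fluoresces, but sometimes gives a spurious signal resembling its compact form. Nobody knows why.

Serum heated to 56 °C still supports cultured cells. Yet less of their secreted signalling protein Wnt3a ends up bound to the serum carrier afamin, probably because heating damages the carrier. In both cases, a customary temperature step changes something that casual inspection misses.

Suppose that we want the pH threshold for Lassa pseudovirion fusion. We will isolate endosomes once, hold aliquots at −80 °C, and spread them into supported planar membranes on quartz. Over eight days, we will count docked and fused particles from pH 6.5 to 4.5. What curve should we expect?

This plan also treats processed material as fresh, though delicate functions can fail while the bulk survives. Docking is the reassuring sign here, like fluorescence or cell growth, and fusion is the vulnerable function. Expect a curve near zero throughout, falsely suggesting that the threshold lies below our range.

Frozen endosomes can form malformed membranes that dock particles normally but don't support fusion, possibly because bilayer assembly is disrupted. Serum can be supplemented with afamin, but these membranes have no established rescue.

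1. Store the endosomes at 4 °C and finish within two weeks, expecting about a quarter less fusion by then.
2. Record membrane smoothness and the ratio of fused to docked particles while fresh.
3. Recheck both each session at one reference pH, and express that day's points relative to it.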